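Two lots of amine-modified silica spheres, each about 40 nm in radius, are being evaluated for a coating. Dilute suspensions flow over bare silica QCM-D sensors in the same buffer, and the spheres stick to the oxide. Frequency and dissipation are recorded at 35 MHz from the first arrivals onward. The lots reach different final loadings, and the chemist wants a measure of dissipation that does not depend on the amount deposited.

The analysis follows from where the particles sit. Spheres held on linkers roughly 10 nm or more above a sensor remain hydrodynamically coupled at very low coverage. Their ΔD/|Δf| drifts as |Δf|^−0.15, so they must be compared by a in ΔD = a|Δf|^0.85. These spheres rest on the oxide itself, so ordinary linear extrapolation applies.

At small coverage θ, each adsorbed sphere contributes almost independently, and neighbors add a small correction:

|Δf| ≈ Aθ(1 + bθ) and ΔD ≈ Bθ(1 + cθ).

Dividing and keeping first-order terms gives

ΔD/|Δf| ≈ (B/A)[1 + (c − b)θ].

Substituting θ ≈ |Δf|/A turns this into a straight line in |Δf|. Its intercept, B/A, is the ratio for an isolated sphere and contains no coverage term.

Accordingly, zero the signals before deposition, plot the ratio against |Δf|, and fit the early straight portion that clears the noise. Stay below about 5% coverage, beyond which the frequency response becomes noticeably nonlinear. Extend each line to zero and compare the two intercepts.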